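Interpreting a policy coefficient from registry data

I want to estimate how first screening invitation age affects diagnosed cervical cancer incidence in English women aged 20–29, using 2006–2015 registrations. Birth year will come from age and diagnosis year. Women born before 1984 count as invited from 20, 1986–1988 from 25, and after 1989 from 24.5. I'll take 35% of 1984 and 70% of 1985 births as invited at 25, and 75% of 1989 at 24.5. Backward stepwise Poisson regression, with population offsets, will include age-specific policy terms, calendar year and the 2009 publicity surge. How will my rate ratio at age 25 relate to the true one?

Consider a small, symptomless cervical cancer. Under invitation from 20, it might be detected early or removed as a precursor. Under invitation at 25, it waits until the first smear and is registered shortly afterwards. The resulting spike partly reflects timing, but belongs in the stated outcome, diagnosed incidence.

The transitional proportions could be wrong. However, at age 25 they chiefly affect 2009, 2010 and 2014, while 2006–2008 and 2011–2013 anchor the main comparison. Errors of ten or twenty percentage points should shift the ratio modestly, far too little to erase a substantial spike. Other ages help separate the 2009 publicity effect.

Subtracting age from diagnosis year also places some births a year late. This blurs only the policy boundaries, and cancers found soon after a 25th birthday will mostly be assigned correctly. Stepwise selection can inflate marginal effects, but should retain a strong one with little distortion.

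The rate ratio for invitation at 25 versus 20 should therefore be above one and close to the true value, perhaps slightly attenuated. Refitting without the transitional cohorts would check this. The 24.5 estimate rests on fewer data, and neither ratio measures a change in lifetime cancer risk.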